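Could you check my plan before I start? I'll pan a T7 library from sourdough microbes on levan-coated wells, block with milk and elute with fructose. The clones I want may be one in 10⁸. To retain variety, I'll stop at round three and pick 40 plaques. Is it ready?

You are judging a cumulative process at one early point, where slow progress is indistinguishable from none. Morpholinos, which alter RNA splicing, can look ineffective in lab-grown retina for that reason: they take weeks to do what takes days in flat cultures. Your third round is that early readout, and you could discard a good library because of it.

On glycan-coated wells, T7 binders may enrich only about 15-fold per round despite multivalency and sugar elution, possibly because they bind weakly and grow slowly. Yours would be around one in 30,000 when you pick, and would need six or more rounds to reach 10%. Go to eight, save each intermediate pool to retain the variety, and treat early negatives as inconclusive.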